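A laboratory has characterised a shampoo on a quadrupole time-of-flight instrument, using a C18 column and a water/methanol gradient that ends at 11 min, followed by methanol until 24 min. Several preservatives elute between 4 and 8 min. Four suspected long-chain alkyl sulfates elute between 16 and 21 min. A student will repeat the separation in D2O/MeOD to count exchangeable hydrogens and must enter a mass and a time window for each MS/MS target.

In deuterated eluents, surfactants with a polar head and a long apolar tail that normally elute during the methanol hold can arrive up to about 10 min early, bunched into sharper peaks near the gradient's end. This happens on the column, so the choice of mass analyser offers no protection.

**Question 1. Which time windows should the student enter?**

Sort the targets by structure and by whether they elute in the gradient or the hold. The preservatives should barely move, so start them at ±0.4 min. The same tolerance could miss all four sulfates. Acquire every late target from 9 min, two minutes before the gradient ends, to beyond its normal time, and look first at 11–14 min. Keep the late side open because some compounds stay put.

**Question 2. Which precursors belong on the inclusion list?**

For n hydrogens on O, N or S, add (n+1) × 1.00628 to the normal positive ion for [M+D]⁺, or (n−1) × 1.00628 to the normal negative ion for [M−D]⁻. A simple alkyl sulfate has n = 1, so its anion keeps its mass. Isolate about 1 m/z, and watch for carbon-13 peaks, which lie only 0.0029 Da below a single deuterium shift. The list matters because average signals roughly halve and weak anions can vanish, although sharpened peaks may grow taller.

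**Question 3. How should the student verify the pairs?**

The large shift is known mainly for anionic surfactants on one column type, and its cause is unsettled. Run standards, including late surfactants, in both eluents, plot deuterated against normal retention, and narrow the gradient and hold windows separately. Require accurate mass, corresponding fragments and consistent movement of homologues, remembering that fragments can gain deuterium in the collision cell. If a sulfate seems absent, search the earlier full scans before lengthening the run.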